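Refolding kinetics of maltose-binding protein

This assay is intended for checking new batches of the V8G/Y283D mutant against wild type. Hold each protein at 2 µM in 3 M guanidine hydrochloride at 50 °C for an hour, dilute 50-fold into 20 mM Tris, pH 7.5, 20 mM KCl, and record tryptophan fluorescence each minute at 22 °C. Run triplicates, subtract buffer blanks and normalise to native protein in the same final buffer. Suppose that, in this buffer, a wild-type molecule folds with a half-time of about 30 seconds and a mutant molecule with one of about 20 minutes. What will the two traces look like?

Let's first work out what is in the cuvette. A 50-fold dilution gives us 40 nM protein and 60 mM guanidine. The half-times apply to this buffer, and the protein's eight tryptophans give a workable signal in a good fluorimeter, rising as it folds.

Now imagine that we misjudged a batch although the blanks and native references looked fine. What would they have missed? Neither contains the folding intermediate, which the mutant occupies for tens of minutes. If that intermediate aggregated, we could see slower or incomplete recovery and blame the batch. But aggregation depends on molecules meeting, and at 40 nM it is unlikely to compete much with folding. A run at half the concentration would expose it if a batch looked odd.

The intermediate could also stick to the walls more than native protein does. With only about 1.6 µg/mL present, some loss is plausible, but it would have to approach the folding rate to reshape the curve substantially. We would then see a clearly low plateau against the native reference. Smaller losses would trim the amplitude without disturbing a fortyfold difference in rate.

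So we expect two rising traces on very different timescales. Wild type will have completed 75% of its change at one minute, 94% at two and 98% at three, so it will look like a jump followed by a plateau near the native value. That is enough to confirm fast folding, though measuring its half-time would need readings every few seconds. The mutant will rise roughly exponentially, completing 50% at 20 minutes, 75% at 40, 88% at 60 and 97% at 100. Both start above zero, because non-native protein also fluoresces, and we should record the mutant for about two hours to define its plateau.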